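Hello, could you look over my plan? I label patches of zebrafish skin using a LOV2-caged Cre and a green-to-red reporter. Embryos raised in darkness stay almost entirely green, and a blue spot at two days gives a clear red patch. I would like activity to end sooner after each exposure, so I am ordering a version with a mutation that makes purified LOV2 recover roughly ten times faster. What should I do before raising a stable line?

Order several variants, and expect red cells without illumination. Recovery mutations often compromise caging, and two days of leak would leave permanent labels. Inject each variant and the parent at matched doses, then score lit and dark-reared siblings at the same age. Keep only those that stay green in darkness and still respond. Next, vary the gaps between pulses: a faster variant should trail the parent with long gaps and catch up with short ones. The gain may be far below tenfold. Evidence is mixed and may not transfer to fish, so check before breeding.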